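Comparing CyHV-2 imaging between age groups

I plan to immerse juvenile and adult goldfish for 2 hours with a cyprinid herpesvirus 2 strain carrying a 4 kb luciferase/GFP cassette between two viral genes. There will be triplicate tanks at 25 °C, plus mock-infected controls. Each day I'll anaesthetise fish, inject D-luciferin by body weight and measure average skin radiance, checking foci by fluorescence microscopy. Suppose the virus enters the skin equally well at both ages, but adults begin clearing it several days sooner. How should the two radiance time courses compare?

Let's start with the cassette, which could slow the virus or disturb neighbouring genes. An intergenic 4 kb is small in a genome of roughly 290 kb, and both ages receive the same strain. To overturn our comparison, any cost would have to be severe or strongly age-dependent, and we have no reason to expect either. We would need the parental strain alongside only to claim equivalent virulence.

Next come luciferin and the anaesthetic. Luciferase needs substrate and oxygen, so distribution and slowed ventilation can affect brightness, while adult scales and pigment can absorb light. Dosing by weight and imaging after a consistent delay limit this, and the skin signal is superficial. We might get an offset between ages, but a steady offset cannot move a peak by days. Daily handling adds stress to both groups and is similarly unlikely to erase that lead.

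So we should draw two curves that appear together and initially rise at similar rates. The adult curve turns over sooner, probably at a lower peak, and approaches mock background several days earlier, while juveniles stay bright longer. Fluorescent foci should fade in the same order. Loss of radiance would indicate that active skin infection has subsided, although latent virus could remain.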